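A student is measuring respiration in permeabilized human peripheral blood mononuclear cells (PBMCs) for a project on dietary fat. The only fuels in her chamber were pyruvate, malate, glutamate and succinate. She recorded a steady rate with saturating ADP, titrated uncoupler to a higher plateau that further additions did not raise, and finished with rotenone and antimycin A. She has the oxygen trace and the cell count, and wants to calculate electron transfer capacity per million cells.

The instrument records oxygen consumption from two sources, the respiratory chain and residual reactions that continue when the chain is blocked. Calling the residual rate R, we have measured flux = respiratory flux + R.

With ADP present, respiratory flux can be limited by the machinery that makes and exports ATP. An optimal dose of uncoupler removes that limit. The flux then represents electron transfer capacity on the supplied fuels, provided that nothing in the chamber inhibits it.

That condition can fail in permeabilized PBMCs and platelets when 0.5 mM octanoylcarnitine is added during uncoupled respiration on NADH-linked substrates. If a fraction f is lost, measured flux = E × (1 − f) + R, where E is the capacity. The evidence is limited to example traces and gives no dependable value for f, so capacity is best measured without that compound.

This chamber received only pyruvate, malate, glutamate and succinate as fuels. There is no octanoylcarnitine loss to consider, and the ordinary calculation applies.

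1. Average the flux over the highest stable uncoupled plateau, and call it U. The titration has already shown that more uncoupler would not raise it.

2. Average the steady flux after antimycin A to obtain R.

3. Set f to zero and rearrange the equation, which gives E = U − R.

4. Divide E, in pmol oxygen per second per mL, by the cell concentration in millions per mL. This gives capacity per million cells.

5. Subtract R from the ADP-stimulated rate on the same fuels to obtain P, and compare it with E in the same units. An E clearly below P would suggest inhibition, drift or incorrect uncoupler dosing. Her flux rose on uncoupling, so the run passes this check.

She can report E as electron transfer capacity on NADH-linked substrates plus succinate, using the trace she already has.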